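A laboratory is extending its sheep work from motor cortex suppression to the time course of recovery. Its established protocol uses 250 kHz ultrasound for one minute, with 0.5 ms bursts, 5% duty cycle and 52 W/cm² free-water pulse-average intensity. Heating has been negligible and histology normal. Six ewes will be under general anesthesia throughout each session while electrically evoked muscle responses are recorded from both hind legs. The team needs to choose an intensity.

Reusing a tissue-safe setting is the usual choice, and it falls short when sheep go from anesthetized to awake. Conscious animals may respond with head shaking or sudden movement, possibly from scalp sensation. Their recordings then contain disturbance as well as neuromodulation, and each needs brief test exposures at decreasing intensities.

These ewes, however, stay anesthetized throughout. The disturbance term is absent, just as it was when the protocol was established. With the same target and pulsing, the existing setting is appropriate.

The dose follows from the beam's path. Sheep skull transmits about 0.26 of the intensity at 250 kHz, giving 52 × 0.26 ≈ 13.5 W/cm² in situ. The beam is on for 5% of the time, giving a temporal average of about 0.68 W/cm².

Proceed at that dose with anesthetic depth held steady. Each evoked amplitude is its baseline scaled by any suppression, so calculate 100 × (amplitude/baseline − 1). Follow the contralateral value back toward zero, comparing it with randomized off-target and no-ultrasound runs.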